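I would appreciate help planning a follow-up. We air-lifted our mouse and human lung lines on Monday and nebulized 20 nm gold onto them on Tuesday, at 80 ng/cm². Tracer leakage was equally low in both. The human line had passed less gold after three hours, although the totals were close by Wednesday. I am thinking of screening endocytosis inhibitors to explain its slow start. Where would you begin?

An inhibitor screen is customary, but it assumes both lines experienced equal exposure. Overnight, one may have accumulated severalfold deeper surface liquid, leaving its gold more dilute and farther away.

Begin with about ten unrinsed spares per line. At exposure time, pipette off their liquid and multiply µL per cm² by ten to get micrometres, treating anything under 10 µm as "below 10". Add your nebulizer's contribution. After dosing, keep two apical rinses separate from cells and basal medium. Gold lingering in a deeper layer is only suggestive, so equalize depths, recheck leakage, and see whether the lag survives.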